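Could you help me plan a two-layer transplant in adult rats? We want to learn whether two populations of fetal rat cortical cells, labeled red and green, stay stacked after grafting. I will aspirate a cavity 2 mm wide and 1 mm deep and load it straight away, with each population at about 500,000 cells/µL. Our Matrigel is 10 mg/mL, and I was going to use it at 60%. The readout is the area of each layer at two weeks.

I would lower the Matrigel to 20% and rely on setting time to keep the layers apart. That gives 2 mg/mL, short of the 3-4 mg/mL normally advised, but dense fetal cells in a small cavity can gel adequately at that level. Support from the walls and cells is a plausible, untested reason. Mixes of just 25-33% can yield unpredictable graft sizes and clefts beside the host, so I would not count on 60% being safer.

1. On ice, combine 10 µL of Matrigel with 40 µL of medium, and write down the lot and protein concentration. The mouse recipe also includes 20 ng/mL VEGF and methylprednisolone, although their separate value is unknown.
2. Resuspend each population in this carrier at your planned density and keep both cold.
3. Irrigate the cavity until it no longer bleeds, which typically takes 5-20 minutes.
4. Calculate its capacity as π × radius² × depth. Yours is 3.14 µL, or about 1.57 µL per layer. Have roughly 0.5 µL extra ready, since the surrounding brain takes up fluid.
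5. Place the lower layer and leave it for 20-30 minutes.
6. Add the upper layer and wait 10-30 minutes before fitting the coverslip. If it is runny at ten minutes, keep waiting before you blame the recipe.

The support for this comes from a little mouse work, and experience elsewhere is mixed, so run a rat pilot at Matrigel-to-medium ratios of 1:3, 1:4 and 1:5. After two weeks, examine layer areas, spread between animals, border gaps and how evenly the cells lie. Also count vessels against the opposite hemisphere, since 1:5 may vascularize better while producing a smaller graft. Should the layers set but fail to meet the walls, try more medium first.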